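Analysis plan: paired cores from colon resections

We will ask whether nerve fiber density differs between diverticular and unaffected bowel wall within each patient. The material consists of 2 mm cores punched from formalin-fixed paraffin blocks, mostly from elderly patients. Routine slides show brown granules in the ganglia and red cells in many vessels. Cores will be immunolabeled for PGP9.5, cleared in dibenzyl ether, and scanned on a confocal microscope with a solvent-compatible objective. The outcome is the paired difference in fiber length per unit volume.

All cores will receive copper sulfate before any antibody. Lipofuscin and blood often remain fluorescent after peroxide, and a confocal pinhole cannot reject pigment in the focal plane. Quenching after staining, as is customary for slides, suppresses specific signal in cleared blocks and could erase fine fibers from our measurement. Early treatment lasts through weeks of processing.

Processing will use gentle shaking at room temperature, except where specified.

1. Deparaffinize and rehydrate the cores. Dehydrate in graded tetrahydrofuran (THF), delipidate overnight in 2:1 dichloromethane:THF, and rehydrate.
2. Bleach for 20 hours in 28% hydrogen peroxide with 4% THF, in darkness at 4°C. Give two one-hour PBS washes.
3. **Treat the unlabeled cores for three hours in the dark with 10 mM copper sulfate in 50 mM ammonium acetate, pH 5.**
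4. Give two one-hour PBS washes and a third overnight.
5. If pilot staining is weak, retrieve with 10–30% formic acid for three hours and wash.
6. Permeabilize, block, and label at 37°C, allowing up to four weeks. For a final 1:200 dilution over two weeks, add four 1:800 doses half a week apart.
7. Wash, dehydrate in THF, delipidate in dichloromethane, and clear in dibenzyl ether.

Support for this order is qualitative and other laboratories report mixed results, so it may not hold for our cores. We will first process matched spares with and without copper, each with a no-primary control. Laser power, gain, and pinhole will be identical across them. Background and background-subtracted fiber signal will be reported separately at the surface and center, because a contrast ratio can conceal a fall in both.

We will proceed if pigment dims while fiber signal holds, and omit copper if untreated background is negligible. Each patient's cores will then be processed together and traced under the same rules before we calculate paired differences.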